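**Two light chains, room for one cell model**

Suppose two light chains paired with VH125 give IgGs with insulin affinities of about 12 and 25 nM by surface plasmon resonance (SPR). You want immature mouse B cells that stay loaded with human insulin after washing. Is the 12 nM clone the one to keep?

**Risk:** Despite a twofold SPR deficit, a clone can hold insulin about tenfold longer on cultured cells.

**Best available fix:** Treat SPR as a coarse filter and express both as membrane IgM. Match receptor levels by Fab staining. Titrate insulin, dividing background-corrected signal by its plateau to obtain occupancy. Then follow the loss of labeled insulin in excess unlabeled competitor. Any prediction of capture in animals first needs the order confirmed at 37 °C with host insulin. For your cultures, keep whichever clone loads better and stays loaded longer.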